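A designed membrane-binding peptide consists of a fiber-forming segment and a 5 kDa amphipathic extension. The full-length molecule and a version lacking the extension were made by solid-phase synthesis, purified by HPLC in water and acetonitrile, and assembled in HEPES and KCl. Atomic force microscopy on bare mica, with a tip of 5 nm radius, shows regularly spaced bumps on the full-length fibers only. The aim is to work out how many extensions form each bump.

These peptides were made by solid-phase synthesis, so they have never met a cell membrane. An amphipathic protein purified from bacteria may retain host lipid, which can repeat with its binding sites and vanish when they are deleted. Such preparations need a lipid assay for each construct. Here neither lipid nor detergent entered the process, so the deletion can be read in the usual way and the bumps assigned to the extensions.

The count follows from how mass becomes an image.

1. Convert mass to volume. Protein occupies about 1.2 nm³ per kDa, so one extension contributes about 6 nm³. A bump containing n extensions has a volume V = 6n nm³.

2. Convert volume to height. For a compact, roughly spherical bump of diameter h, V = πh³/6. One extension would therefore stand about 2.3 nm tall, and four together about 3.6 nm.

3. Account for the probe. A tip of radius R first touches a sphere of radius a on a flat surface at a horizontal distance x, where x² = (R + a)² − (R − a)² = 4Ra. The apparent base width is thus 4√(Ra). With this tip, a single extension would look nearly 10 nm wide, so integrating the raw image would greatly overcount.

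4. Measure heights, which are much less affected by broadening. Image at low force and measure many bumps relative to the surface on which they sit, using the truncated fibers to establish the backbone height.

5. Solve for the count. Equating the two volumes gives n = πh³/36, with h in nanometers.

6. Carry through the uncertainty. Because height is cubed, a 10% height error becomes about a 30% error in n. Compression and departures from a spherical shape add further error.

Report the bump spacing and the estimated range of extensions per bump.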